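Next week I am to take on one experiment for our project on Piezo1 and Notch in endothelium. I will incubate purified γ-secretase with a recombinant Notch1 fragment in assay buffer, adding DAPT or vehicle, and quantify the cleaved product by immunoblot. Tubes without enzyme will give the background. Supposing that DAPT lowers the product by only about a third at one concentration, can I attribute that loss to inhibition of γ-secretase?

Ordinarily I would credit γ-secretase with whatever DAPT removes, which can mislead in Yoda1-stimulated microvascular endothelial cells because DAPT also lowers their calcium response. For a modest downstream loss there, I would measure calcium and, if it fell, seek agreement from a blocker that spares it.

My tubes, though, contain purified enzyme and substrate. There is no Piezo1-driven calcium entry for the drug to weaken, so those controls would add nothing. I'll subtract the background, compare with vehicle and attribute the lost product to γ-secretase inhibition.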